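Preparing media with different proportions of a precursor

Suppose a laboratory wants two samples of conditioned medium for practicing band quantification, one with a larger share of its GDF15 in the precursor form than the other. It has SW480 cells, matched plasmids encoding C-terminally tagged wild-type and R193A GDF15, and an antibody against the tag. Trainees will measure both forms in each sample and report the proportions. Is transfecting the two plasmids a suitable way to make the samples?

Yes. R193A lowers mature GDF15 and raises the precursor in the medium of transfected SW480 cells, which is the change this exercise requires.

The mutant causes trouble when it is treated as a source of precursor alone, especially after a move to a different host. Although it curbs processing in SW480, HCT116 and LoVo, it still yields a mature-sized band in Caco-2. Anyone who wants to attribute a biological effect solely to the precursor must therefore first show that the tagged mutant, compared with wild type, leaves negligible mature protein in the medium of the line being used.

Here the host is SW480, and the only requirement is a shift in proportion. Any remaining mature protein is simply another band for the trainees to measure. The preparation follows ordinary practice.

1. Seed matched SW480 cultures and transfect them with equal amounts of the wild-type or mutant plasmid, using the laboratory's standard procedure.
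2. Condition equal volumes of medium for the same length of time, so that the samples are comparable.
3. Collect the media and spin out cells and debris. Medium is the right material because lysates of this line contain almost only precursor with either construct.
4. Heat equal volumes in reducing sample buffer, run them in neighboring lanes, transfer, and probe for the tag.
5. Choose an exposure in which neither band is saturated, and subtract the local background from each.
6. For each lane, divide the precursor signal by the sum of the precursor and mature signals. Expect a larger fraction with R193A.

There is no need to demonstrate a complete block or to search for other cleavage sites. Label the tubes "wild type" and "R193A, precursor-enriched," and use them for the exercise as planned.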